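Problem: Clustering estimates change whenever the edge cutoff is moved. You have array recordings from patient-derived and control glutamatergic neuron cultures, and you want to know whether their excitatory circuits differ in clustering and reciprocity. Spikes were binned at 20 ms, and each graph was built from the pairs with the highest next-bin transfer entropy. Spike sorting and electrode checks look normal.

Likely cause: Many edges may join unconnected cells. Transfer entropy is high when firing predicts silence, too, and such pairs can crowd the top ranks even in excitatory cultures.

Check: Count the four combinations of source state and next-bin target state, using 1 for firing. A pair is anticorrelated when n11·n00 is less than n10·n01. Find the share of these among each culture's strongest edges. If it is small, look for another cause.

Remedy: Rebuild the graphs from positively correlated pairs only. Where negatives are common, this can multiply the edges recoverable at a given precision, so do it before any background correction. Do not relabel the rejected pairs as inhibitory. Compare groups at matched edge density, remembering that same-bin mutual information inflates both clustering and reciprocity.

Caution: A true synapse can read negative when its delay spans about two bins or more. With precise timing and variable delays, scan lags at about 1 ms resolution before deleting anything, and read the sign at each cross-correlation peak. This pairing of steps is unvalidated, so try it on simulated networks first.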